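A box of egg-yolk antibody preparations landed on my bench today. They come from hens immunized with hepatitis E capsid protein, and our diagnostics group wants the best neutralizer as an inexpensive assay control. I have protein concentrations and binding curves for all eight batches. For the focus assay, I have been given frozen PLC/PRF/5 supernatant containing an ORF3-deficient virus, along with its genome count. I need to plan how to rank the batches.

My first question is whether these antibodies can reach their target. I am tempted to say yes, since the virus lacks the protein that normally drives envelopment. But the producer line matters. Losing ORF3 nearly abolishes release from A549/D3 cells, whereas PLC/PRF/5 cells keep shedding roughly normal amounts of membrane-covered virus. Used as supplied, my stock could make all eight batches look useless. Neither an ORF3 blot nor pelleting would help, so I must strip it as I would wild type.

I will add one part 10% (w/v) aqueous sodium deoxycholate to nine parts clarified supernatant and hold it at 37°C for 2 hours. A second portion gets water instead. Next comes a 50 kDa polyethersulfone ultrafilter, at about 3,300 × g for 10 minutes, keeping what stays above the filter. Leftover detergent could harm my readout cells, so I will process virus-free medium identically and add buffer exchanges if that blank is toxic.

The genome count cannot set my dose, because this mutant takes roughly five times as much RNA per focus as wild type. I will titrate foci after treatment.

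Before spending any yolk antibody, I want known positive and negative sera tested on both portions. A positive curve that emerges only with detergent means the capsid was hidden. Stray infection at every dilution would make me suspect incomplete stripping. I will also locate the RNA peaks on 10–60% iodixanol gradients (255,000 × g, 4 hours, 4°C), looking for a move from around 1.17 to 1.24 g/mL. The evidence for this behavior is limited to one strain, so these checks matter for mine.

Then I can match protein concentrations, make fourfold dilutions, and try about 100 focus-forming units for 1 hour at 37°C before plating, with nonimmune yolk antibody alongside. I will rank batches by the reciprocal dilution giving 50% neutralization, making no claim about protection.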